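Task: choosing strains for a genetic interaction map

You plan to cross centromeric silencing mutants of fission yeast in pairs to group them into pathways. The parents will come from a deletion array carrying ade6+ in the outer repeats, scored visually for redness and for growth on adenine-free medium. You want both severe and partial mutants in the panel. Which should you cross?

**Likely trouble:** Choosing parents by colour nearly doubles the candidates without adding known silencing genes. Both readouts catch severe defects about equally well, but intermediate growth is richer in known genes than intermediate colour.

**Action:** Take the top two of four growth classes. For each readout and class, divide known silencing genes by strains, preferring colour only if it does better. Extend the list until known genes stop appearing, and check that it includes mild mutants. About half of unannotated hits will not derepress the native repeats, so run RT-qPCR first and cross verified, remade deletions that pass.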